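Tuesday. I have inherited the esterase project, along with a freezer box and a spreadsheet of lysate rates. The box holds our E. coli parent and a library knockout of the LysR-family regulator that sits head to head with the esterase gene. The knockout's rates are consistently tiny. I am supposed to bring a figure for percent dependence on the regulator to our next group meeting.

What would that figure require? The mutant must still be capable of making esterase, and so far I have only a tube label. If the deletion took the esterase's start or promoter, I would see these same rates with no regulation at all. More lysates won't separate those explanations.

So today I'll find the construction primers, match their homology arms to the parent genome, and inspect everything between them on both strands of the current annotation. Failing that, I'll sequence both cassette junctions.

If esterase coding or control DNA is missing, I'll present the spreadsheet as a combined disruption and rebuild. Flipping out the cassette would restore nothing. Since I don't know where the binding sites end, I'll make two deletions inside the regulator, one starting early and one later, sequence them, and see whether they agree.

I'll also need knockouts of the esterase, any co-regulated genes, and an unrelated gene with the same marker. Assuming equal background, my percentage is 100 × (parent − clean mutant)/(parent − esterase knockout). I'll trust it once the regulator alone rescues from a plasmid.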